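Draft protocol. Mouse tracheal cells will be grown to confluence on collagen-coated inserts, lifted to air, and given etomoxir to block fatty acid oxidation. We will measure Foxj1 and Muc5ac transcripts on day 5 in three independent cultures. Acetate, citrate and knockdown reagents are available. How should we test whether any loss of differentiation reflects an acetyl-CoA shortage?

Comments. Poor attachment is no concern, since treatment starts after confluence. However, testing a shortage by replacement means adding a second active substance. If that substance harms the outcome, successful replacement can look like failure. Here, low transcripts after supplementation could make you discard a correct hypothesis.

Acetate or citrate alone, at 5 mM and adjusted for pH, can block airway differentiation, possibly through feedback on oxidation. Evidence is thin and laboratories differ, so check your own cultures.

1. Run vehicle, etomoxir, supplement and both, matching pH and sodium, with a day 0 baseline.
2. Read the supplement-only markers before measuring metabolites. If they fall, titrate down, although no useful dose may exist.
3. Without etomoxir, separately inhibit the citrate carrier SLC25A1 and ATP citrate lyase from airlift. Score ciliation around day 10, since restricting cytosolic acetyl-CoA can reduce it.
4. Before accepting a null, confirm depletion through histone acetylation, and try knockdown or BMS-303141.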